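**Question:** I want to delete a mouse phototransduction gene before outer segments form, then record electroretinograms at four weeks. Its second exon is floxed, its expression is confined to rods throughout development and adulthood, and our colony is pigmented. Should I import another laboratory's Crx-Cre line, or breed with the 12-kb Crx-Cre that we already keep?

**Best answer:** Either way, a promoter picks the cells, and promoters can pick more than advertised, letting damage elsewhere masquerade as a defect of the target. Your line also recombines in pigment epithelium and brain. That is probably why deleting both cytosolic HSP90s with it produces whorls and illness, while the 219-kb BAC-Crx-Cre gives failed outer segments with normal layering and growth. Essential, ubiquitous genes call for the BAC line.

But those extra tissues can only miss a product that they normally make. Yours is made solely in rods, so excision elsewhere takes no protein away. Use the line you have, cross Cre-positive flox/+ mice to flox/flox mates, and record from knockouts and littermate controls.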